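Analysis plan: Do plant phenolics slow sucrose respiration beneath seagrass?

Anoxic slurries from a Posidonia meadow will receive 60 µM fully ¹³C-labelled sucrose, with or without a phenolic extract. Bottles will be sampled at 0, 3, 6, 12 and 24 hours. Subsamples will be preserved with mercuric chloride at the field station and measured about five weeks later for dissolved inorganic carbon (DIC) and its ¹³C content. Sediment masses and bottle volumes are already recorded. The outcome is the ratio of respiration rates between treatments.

Every vial will be screened against sucrose loss before any rate is fitted. Mercury does not always halt metabolism, and an inhibited bottle leaves more sucrose available for respiration during storage. Its late samples could therefore read high and conceal the inhibition.

At each sampling, we will immediately freeze an additional 2 ml, unpoisoned, at −20 °C. Gas chromatography–mass spectrometry with salinity-matched standards will give labelled and native sucrose.

Excess ¹³C will be calculated as DIC multiplied by the difference between sample and natural ¹³C atom fractions. It should be near zero initially. A vial will be excluded if its excess surpasses twelve times the decline in labelled sucrose by more than the propagated error. Exclusions will be listed by treatment and time.

Shortfalls will be accepted, because biomass and fermentation also take carbon. Since small failures can thus go undetected, we will first check that fixed water from live slurry, spiked with label, gains no excess over five weeks, and revise preservation if it does.

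Retained values will be corrected for withdrawals, headspace CO₂ and dilution, then regressed on time. Slopes will be divided by the labelled share of sucrose before treatments are compared.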